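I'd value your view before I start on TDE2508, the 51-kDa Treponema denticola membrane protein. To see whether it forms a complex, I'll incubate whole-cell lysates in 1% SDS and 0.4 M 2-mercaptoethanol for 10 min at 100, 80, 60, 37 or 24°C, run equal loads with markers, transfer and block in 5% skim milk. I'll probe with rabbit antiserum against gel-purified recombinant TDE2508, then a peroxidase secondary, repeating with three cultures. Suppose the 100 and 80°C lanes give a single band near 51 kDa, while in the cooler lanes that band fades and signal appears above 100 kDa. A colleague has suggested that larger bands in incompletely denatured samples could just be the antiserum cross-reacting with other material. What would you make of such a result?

I'd read that as good evidence that TDE2508 sits in an SDS-resistant complex that comes apart between 60 and 80°C.

I did wonder about cross-reaction, but consider what it would require. Every lane holds the same lysate, so an unrelated antigen would be in the boiled lanes too, and those show only one band. It would have to be recognised only when folded, by a serum raised against gel-purified, largely denatured protein. Even then, why would the 51-kDa band fade just as the upper signal appears? That exchange is what you'd expect from one protein moving between two states, so I'm happy to drop the objection.

The upper form also survives 0.4 M mercaptoethanol and yields to heat, which points to tight noncovalent association, as in many outer membrane oligomers. I wouldn't assign a subunit number, since partly folded proteins migrate anomalously, and the blot can't say whether the partners are more TDE2508 or other proteins. Run it as planned, and if three cultures agree, report a heat-dissociable complex.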